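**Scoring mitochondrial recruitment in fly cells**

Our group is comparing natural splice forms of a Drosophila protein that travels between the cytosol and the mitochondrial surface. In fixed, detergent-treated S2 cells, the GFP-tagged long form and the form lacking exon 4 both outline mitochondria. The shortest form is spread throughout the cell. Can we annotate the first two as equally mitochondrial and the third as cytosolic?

Hold off on all three annotations until you have watched living cells. An isoform that is almost entirely soluble can still outline mitochondria once detergent has carried its free molecules away. Conversely, sample preparation can remove a real mitochondrial pool. Your shortest form therefore neither proves that the assay works nor establishes its own location.

Keep expression similar among isoforms and close to native levels. Add a red mitochondrial dye and image by confocal at the cells' normal growth temperature, with both cytosol and mitochondria within the detector's range. Threshold only the dye to make a mask. For each cell, express the background-corrected GFP sum inside that mask as a percentage of the whole-cell sum. Compare 20–30 cells per isoform from independent transfections, and include unfused GFP, since some cytosol always falls inside the mask. Call exon 4 dispensable only if the live share holds up against the long form.

These distortions are inconsistent between systems and may not occur in yours. Measuring each isoform again after fixation will tell you.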